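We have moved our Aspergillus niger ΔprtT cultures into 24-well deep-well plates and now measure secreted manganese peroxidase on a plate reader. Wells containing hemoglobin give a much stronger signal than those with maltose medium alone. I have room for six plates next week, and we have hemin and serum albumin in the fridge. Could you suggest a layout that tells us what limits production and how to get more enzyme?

Get soy protein and skim milk before you start. Neither supplies heme, yet both can match hemoglobin, even in a ΔprtT host. Albumin gives only a small part of that gain and can lower activity at high doses, so relying on it could falsely suggest a heme shortage.

1. Autoclave 50 g/L soy and milk stocks for 15 minutes, since filtered soy works less well. Filter the hemoglobin, which loses much of its benefit when autoclaved. Prepare hemin fresh.
2. Put 5 g/L casamino acids in every well to help separate protein effects from amino acid nutrition.
3. Test soy, milk and hemoglobin at several matched protein doses, including 5 g/L soy and 7.5 g/L milk. Add unsupplemented, hemin-only and hemin-plus-soy wells. Spread replicates across plates and include uninoculated blanks.
4. Sample daily for four days, because unsupplemented activity may peak early while supplemented activity keeps climbing.
5. For each day and dose, calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented) from blank-corrected rates. A result near or above one means added heme is unnecessary. Pursue heme supply only if hemin helps, alone or with protein.
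6. Optimize around 25 °C and an initial pH of 4.5. Expect to lose roughly half at 30 °C or pH 5.5. Flasks do well near 200 rpm and can suffer at higher speeds, but plates need their own setting.
7. If protein works, keep adding it and turn to proteolysis and secretion. Disrupting vsm1 may add a modest gain. Protein might divert leftover proteases, but that is unproven, so follow enzyme survival in cell-free spent medium with and without protein or protease inhibitors.

Results vary among laboratories, and hemin sometimes helps, so confirm the pattern in your plates. Soy and milk also complicate purification and cannot go into a chemically defined medium.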